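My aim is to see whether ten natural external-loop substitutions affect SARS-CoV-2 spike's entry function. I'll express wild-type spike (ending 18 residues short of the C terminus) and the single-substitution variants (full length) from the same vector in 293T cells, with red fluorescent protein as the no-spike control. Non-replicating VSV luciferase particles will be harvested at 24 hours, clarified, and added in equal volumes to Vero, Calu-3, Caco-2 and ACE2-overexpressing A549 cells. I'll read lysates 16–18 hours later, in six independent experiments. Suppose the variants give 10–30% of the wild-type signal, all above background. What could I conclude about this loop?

I could conclude only that these full-length variants support some entry. The reduction cannot be attributed to the loop, because every variant also differs from my wild type in its cytoplasmic tail.

Could the particles simply carry different amounts of spike? Here that is expected. The last 18 residues contain an ER-retrieval signal, and deleting them sends more spike to the plasma membrane, where VSV buds. This commonly raises pseudotype infectivity severalfold to tenfold or more. Unmutated full-length spike could therefore itself give 10–30% of my reference signal. Equal volumes do not correct for this, and four cell lines and six experiments would all reproduce the same bias.

I will remake the constructs with identical tails, either truncating all the variants or, more quickly, making a full-length wild type. I will also blot pelleted particles for spike relative to VSV matrix protein. A deficit that persists against the matched wild type, with comparable spike incorporation, would then implicate the loop in entry.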